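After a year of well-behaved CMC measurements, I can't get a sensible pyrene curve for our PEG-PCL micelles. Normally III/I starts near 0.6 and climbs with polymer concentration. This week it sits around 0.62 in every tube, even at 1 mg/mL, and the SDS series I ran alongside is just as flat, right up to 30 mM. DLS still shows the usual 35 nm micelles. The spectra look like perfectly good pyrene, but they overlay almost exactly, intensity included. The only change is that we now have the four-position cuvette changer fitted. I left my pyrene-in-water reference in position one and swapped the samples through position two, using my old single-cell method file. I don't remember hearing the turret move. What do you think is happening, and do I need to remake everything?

You've almost certainly been measuring the water reference in position one every time, because the old method never moves the turret. That explains the identical intensities and the flat SDS series, which should change around 8 mM. Don't remake anything yet.

Take the reference out and scan with your sample still in position two. If the pyrene spectrum vanishes, that settles it. Then put 30 mM SDS in position one, where III/I should be roughly 0.85 to 1.

Either run everything through position one, or enable the changer in the method and select position two. If it still won't move, check its cable and reinitialise it.

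Discard this week's readings and rescan the same tubes, which should be fine if they've been kept capped and dark.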